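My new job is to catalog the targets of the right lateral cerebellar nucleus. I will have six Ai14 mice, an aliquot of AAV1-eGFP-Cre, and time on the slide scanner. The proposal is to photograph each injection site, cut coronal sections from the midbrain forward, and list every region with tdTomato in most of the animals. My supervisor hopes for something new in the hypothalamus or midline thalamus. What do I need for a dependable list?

It takes very little Cre to turn an Ai14 cell red, so the visible spot will not show me every neuron I infected. These injections tend to infect some parabrachial neurons directly even when they look contained. Labeling in parabrachial targets therefore may not be cerebellar, and those include just the places my supervisor is hoping for. I should expect some reuniens and suprachiasmatic cells, along with sparse contralateral amygdala fibers.

I will inject 120 nL, enough for most of the nucleus, aiming dorsally and away from the superior cerebellar peduncle. This is a workable choice with no demonstrated advantage, and it may cost me real targets. Since we care about the unexpected regions, I will include a far-red marker that neither depends on Cre nor crosses synapses.

The sectioning has to extend back through the hindbrain. I need the entire right parabrachial nucleus as well as its targets, and the interposed, vestibular and cochlear nuclei, all within reach of this volume. Finding tdTomato in parabrachial cells will not settle anything, because they also receive cerebellar input. Far-red cell bodies there would point to leakage or retrograde uptake. Seeing none would make leakage less likely, though trace infection could remain. If some mice show substantial direct infection, I will start by setting them aside and asking which targets persist.

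The rule about appearing in most animals cannot protect me, since I could produce the same leak six times. I will compare each region with conventional tracing instead.

What matters most is splitting the catalog in two. The red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus will be reported as cerebellar targets wherever they are labeled. Unexpected regions with parabrachial input will be listed as unresolved, and will stay there until retrograde tracing confirms each proposed step.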